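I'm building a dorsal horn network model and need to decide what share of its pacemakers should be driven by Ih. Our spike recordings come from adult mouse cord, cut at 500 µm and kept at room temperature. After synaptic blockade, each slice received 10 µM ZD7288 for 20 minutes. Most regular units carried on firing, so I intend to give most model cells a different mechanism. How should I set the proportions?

A model fitted to those counts would probably contain too few Ih-driven pacemakers. Near-complete block in such slices can take 70–90 minutes, so your surviving units may simply have had enough Ih left to fire. No known correction factor recovers the true share.

Get new counts before fixing that parameter. Voltage-clamp a few neurons at matching depth, temperature and flow, repeating 1.5-second steps from −60 to −130 mV during drug application. With I as steady-state minus instantaneous current, find when 1 − I(t)/I(baseline) plateaus near one. Use that duration, or 90 minutes as a thinly supported default.

Then repeat the spike recordings, with 30 minutes of synaptic blockade followed by the full ZD7288 exposure in the same blockers. Divide each unit's rate in the last five drug minutes by its rate in the five before addition. The share of regular units with ratios of 0.2 or less is your estimate.

Check rundown in time-matched vehicle recordings, and also simulate lower shares, since off-target effects could contribute to silencing.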